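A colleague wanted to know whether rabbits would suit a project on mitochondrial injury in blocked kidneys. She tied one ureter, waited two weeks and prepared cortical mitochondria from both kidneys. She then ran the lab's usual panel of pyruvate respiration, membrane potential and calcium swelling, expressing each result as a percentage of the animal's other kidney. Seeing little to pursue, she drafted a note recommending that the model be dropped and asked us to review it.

Each of these percentages comes from two kidneys that have both lived through the obstruction. One was blocked, while the other took over filtration and shared its circulation. If both lose half their activity, the result still reads 100%. In mice, the unblocked side can be substantially impaired at two weeks. That evidence is limited and may not carry over to rabbits, but her calculation assumes a healthy reference without testing it.

Her note should say that she detected no difference between sides and cannot tell an absent effect from a bilateral one. Judging the model requires a fresh cohort, and the first step below matters most.

1. Include sham-operated rabbits, collected at the same time after surgery. Process sham, unblocked and blocked kidneys together at one protein concentration.
2. Calculate blocked minus sham, unblocked minus sham, and blocked minus unblocked, pairing kidneys from the same rabbit. Give confidence intervals. The first estimates the effect of obstruction. Accept the unblocked side as normal only if the second excludes a biologically important difference.
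3. Make that decision separately for each assay, and run succinate plus rotenone as well as pyruvate plus malate. Pyruvate respiration and steady membrane potential can appear normal despite other defects. Any antioxidant enzymes she adds need the same check, since a rise on the unblocked side can mimic a loss on the blocked side.
4. Present absolute absorbance at 520 nm with the calcium response, (initial − final)/initial. Already swollen mitochondria may barely respond, and normalized traces hide their low start.
5. Add EGTA and cyclosporin A controls to see whether low absorbance reflects permeability transition, because purity changes scattering too. Compare recovery, without taking equal yields as proof of health.

Even if both sides fall below sham, that would not establish equal damage, a mechanism or swelling in the living rabbit.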